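A sample that nothing has stabilised goes on changing after I have finished preparing it. I have been reading about ACE2, an enzyme that insect cells secrete well but that loses its purification tag in the culture, probably by its own action. Inhibitors added at harvest come too late. What carries over is that any late measurement describes only the survivors.

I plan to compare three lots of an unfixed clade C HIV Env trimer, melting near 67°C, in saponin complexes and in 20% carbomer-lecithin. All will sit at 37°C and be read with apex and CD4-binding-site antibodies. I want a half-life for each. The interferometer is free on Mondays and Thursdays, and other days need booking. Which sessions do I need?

My protein will also be waiting, unprotected, between observations. The incubation is my culture period and each reading is a harvest. If I arrive too late, every lot will be at background, and I will have no half-lives to compare. I can't borrow the ACE2 explanation, since the cause of Env's loss is unknown.

The rates are particular to the adjuvants. Saponin leaves a stable clade A trimer about half its binding after a week, but my clade C trimer may fade faster, so I will add a day-one reading to the Mondays and Thursdays. Carbomer-lecithin can leave none by day three, even for a trimer as heat-stable as mine, and both epitopes go together. I will therefore mix on Monday and book readings at 0, 2, 6, 12, 24, 48 and 72 hours, with native gels, fitting only points above background.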